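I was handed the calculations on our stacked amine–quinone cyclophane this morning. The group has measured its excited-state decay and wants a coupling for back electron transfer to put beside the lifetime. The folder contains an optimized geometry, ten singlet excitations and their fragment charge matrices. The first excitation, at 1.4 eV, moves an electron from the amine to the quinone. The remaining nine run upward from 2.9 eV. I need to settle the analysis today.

Do I need a multistate treatment? I would if local excitations crowded the charge-transfer state, since pairwise recombination couplings can then be hugely inflated despite the distant ground state. Here, though, everything else lies at least 1.5 eV higher, so I expect little mixing.

I will use standard two-state fragment charge difference, |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], taking ΔE as 1.4 eV and Δq as donor-minus-acceptor charge. Reports on when extra states matter are mixed, so I will confirm stability with the output already in the folder.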